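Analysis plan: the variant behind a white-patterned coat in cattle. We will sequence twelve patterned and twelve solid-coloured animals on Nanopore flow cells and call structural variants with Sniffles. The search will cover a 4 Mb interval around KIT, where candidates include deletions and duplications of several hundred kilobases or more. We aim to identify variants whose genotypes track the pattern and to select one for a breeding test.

Default calls alone will not exclude candidates. In human data, Sniffles' coverage filter can drop one of two large deletions, and large gains stay uncalled after tuning and realignment, probably through a caller limitation. Since cattle could be affected too, we will test a known large variant, then add a run with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, checking new calls against junction reads. Each animal's depth will be plotted across the interval, and shifts without matching calls will undergo optical mapping. Candidates will be ranked only after every clear shift is explained.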